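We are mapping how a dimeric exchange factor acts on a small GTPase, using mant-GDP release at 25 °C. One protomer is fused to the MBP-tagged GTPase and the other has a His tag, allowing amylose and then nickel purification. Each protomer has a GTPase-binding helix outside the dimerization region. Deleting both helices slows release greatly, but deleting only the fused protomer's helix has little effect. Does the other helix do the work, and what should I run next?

That assignment is premature. The missing helix may have anchored the whole complex, and its loss could shed His-tagged protomers that regroup as wild-type dimers. Those might drive release in trans.

1. Add the reciprocal deletion, GTPase alone and untethered mixtures to your set.
2. Check nickel fractions by gel and pool the early, stoichiometric ones. Extra His-tagged protein eluting late points to homodimers.
3. Gel-filter cold and measure soon afterward, since separation can recur.
4. Above all, determine each construct's mass by size exclusion with multiangle light scattering at 25 °C in exchange buffer. Free dimer or a species near double mass disqualifies that construct, however good the wild type looks.
5. Compare nucleotide binding, release and GTP hydrolysis with the controls. Release resembling the untethered wild-type mixture, or fast release with poor turnover, should worry you.
6. Assign the helices from intact constructs alone, and describe the others as mixtures. An intact, active reciprocal mutant would show that the fused helix suffices.

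Rescue would remain a hypothesis even if you saw dissociation. Test whether added wild-type dimer accelerates the double deletion.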